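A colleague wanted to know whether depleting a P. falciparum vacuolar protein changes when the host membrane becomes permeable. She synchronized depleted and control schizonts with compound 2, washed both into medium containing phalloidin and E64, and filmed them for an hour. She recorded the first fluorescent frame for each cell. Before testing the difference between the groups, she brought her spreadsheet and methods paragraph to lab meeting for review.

The usual approach is to trap porated cells with E64 for easy scoring, but the drug also postpones the event being scored. Poration and vacuole rupture can take about twice as long and become more variable. Equal dosing is no safeguard, because a protein acting through E64's target could lose its apparent effect.

She should repeat the timing without E64. Both groups need an identical 4–6 hours in 1 µM compound 2, followed by washout into phalloidin medium at 37°C. Filming should begin at a fixed point within about 4.5 minutes of washout, with a 30-minute pilot setting the eventual window. Frames must be rapid, and where poration is missed, host rupture gives its upper bound. Cells already ruptured count as at or before the first frame, and the unruptured fraction should be reported.

Her existing videos can show whether poration happens at all. The delay is not seen consistently across labs, and masking is only weakly supported, so she should compare the depleted-minus-control difference with and without E64 over independent experiments.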